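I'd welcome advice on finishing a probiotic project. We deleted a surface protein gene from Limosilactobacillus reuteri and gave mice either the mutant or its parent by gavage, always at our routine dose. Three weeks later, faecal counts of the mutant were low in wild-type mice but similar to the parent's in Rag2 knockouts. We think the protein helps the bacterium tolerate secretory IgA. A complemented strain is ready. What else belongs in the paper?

Your paper needs a dose series in the Rag2 knockouts. Your routine gavage may allow a weak colonizer to fill the available niche in these mice, concealing a defect unrelated to IgA. Such masking has only slender support, from another bacterium, so establish your own doses.

1. Give each strain at the routine dose, one tenth of it and, if possible, one hundredth.
2. Look for separation where the parent colonizes consistently, well above the plating limit. Confirm it with about ten new mice per group, including your complemented strain. Publish every dose.
3. Dose wild-type mice identically. Calculate mean log10 parent count minus mean log10 mutant count in each host, and test the strain-by-host interaction per dose. Undetectable mutant counts give only a minimum gap.
4. Sample wild-type mice within the first few days, and measure specific antibodies later.

A deficit in the knockouts means the protein does something beyond countering adaptive immunity, perhaps binding mucus. Equivalence near the parent's minimum colonizing dose, with a late deficit in wild-type mice, would justify testing IgA specifically.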